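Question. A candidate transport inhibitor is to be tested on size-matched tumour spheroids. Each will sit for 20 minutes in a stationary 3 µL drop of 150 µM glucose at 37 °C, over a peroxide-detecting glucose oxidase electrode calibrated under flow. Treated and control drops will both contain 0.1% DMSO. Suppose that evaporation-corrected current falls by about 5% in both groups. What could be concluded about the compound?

Model answer. The solvent is an obvious concern, but both groups receive the same amount. More important is that the sensor detects its target through a reaction product, and is calibrated where that product is swept away but used where it can remain. A lingering product makes a signal reflect earlier concentrations as well as the present one, so a real decline can be hidden.

Here, hydrogen peroxide made by the oxidase could sustain the current while glucose falls steeply. Dividing by the flow slope would overestimate glucose and underestimate uptake. Two quite different uptake rates could look alike, and a working inhibitor be discarded.

No conclusion is therefore justified until peroxide accumulation has been checked, since it defeats direct calibration in some setups and barely affects others. Put an enzyme-free, hydrogel-coated electrode in each drop, and run tissue-free drops at the same volume, concentration and duration. Direct calibration is reasonable if the enzyme-free current is small beside the glucose signal and the empty drops read correctly after allowing for evaporation.

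Otherwise, model peroxide as a second species. Measure its clearance constant, kP, by stopping flow on a peroxide-only solution. Record the spheroids for hours, and fit the evaporation-corrected current to a·exp(−kP·t) + c·exp(−kt). Subtract the enzyme's own consumption constant from k, and compare the resulting tissue constants between treated and control groups.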